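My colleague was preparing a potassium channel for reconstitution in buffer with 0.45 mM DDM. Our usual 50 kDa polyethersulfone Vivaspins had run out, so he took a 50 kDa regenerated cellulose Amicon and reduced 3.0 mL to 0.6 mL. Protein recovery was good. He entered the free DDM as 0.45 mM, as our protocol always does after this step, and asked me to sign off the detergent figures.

The entry is probably about threefold too low. The protocol's figure suits 50 kDa polyethersulfone, which lets dilute DDM through almost freely even though its micelles weigh around 70 kDa. The cellulose device holds much of it back. Neither a matching cutoff nor the micelle mass tells you what a concentrator will retain.

He should recalculate with an empirical factor, cf, chosen for this device, detergent and starting concentration:

free DDM = starting DDM × [1 + cf × (fold concentration − 1)].

Taking cf as roughly 0.6 gives 0.45 × 3.4, or about 1.5 mM. His 0.6 mL therefore holds about 0.9 µmol of free DDM. For the total, he must add what the channel binds, usually less than two grams per gram of protein.

The factor rests on limited evidence, so I would have him repeat the spin with buffer alone and check that the detergent in the retentate and filtrate adds up to that in the feed. If his protein is abundant, he should assay the sample itself. The protocol should also name the device and membrane material.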